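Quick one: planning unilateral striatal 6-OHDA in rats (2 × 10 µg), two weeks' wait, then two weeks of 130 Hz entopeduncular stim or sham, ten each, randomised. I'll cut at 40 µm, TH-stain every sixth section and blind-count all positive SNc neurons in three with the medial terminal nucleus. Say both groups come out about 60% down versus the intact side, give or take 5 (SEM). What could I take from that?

I'd start by asking whether three sections can stand in for the whole nigra. Loss after striatal 6-OHDA varies along the nucleus, so the percentage at the medial terminal nucleus could differ somewhat from a full stereological estimate. But that landmark gives a reproducible level through a well-populated part of the SNc and helps separate it from the VTA. Each rat is compared with its own intact side, and both groups are sampled alike. To hide a substantial benefit, stimulation would have to rescue cells mainly outside those levels while doing almost nothing within them. I see no good reason to expect that, so the sampling seems adequate for this comparison.

Then I wonder whether anything was left to rescue. Much of the loss after a striatal lesion occurs in the first two weeks, although it generally continues more slowly afterwards. A 60% deficit leaves plenty of neurons and room for a difference in either direction, but only part of that deficit will have developed during stimulation. That ties the conclusion to this delayed treatment schedule.

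Finally, I'd consider how firm the null is. An SEM of 5 in each group gives a standard error of about 7 percentage points for the difference, and a 95% interval of roughly 15 points either way. Improving survival from 40% to 60% or more should have shown up, whereas a gain of 5–10 points could easily be missed.

I'd take the result as it stands: the lesion produced a substantial partial loss, and two weeks of entopeduncular stimulation, begun two weeks later, gave no detectable preservation of TH-positive SNc neurons. It argues against a benefit larger than about 15 percentage points under these conditions. I'd report it as loss of TH-positive neurons at the sampled levels, leaving open a small benefit or an effect of earlier stimulation.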